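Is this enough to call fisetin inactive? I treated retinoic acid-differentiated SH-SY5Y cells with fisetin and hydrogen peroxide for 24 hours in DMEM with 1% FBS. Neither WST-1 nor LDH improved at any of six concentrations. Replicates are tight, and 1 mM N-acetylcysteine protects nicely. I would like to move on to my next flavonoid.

The usual rule is to accept a negative once N-acetylcysteine works, but that control protects in both DMEM and Neurobasal, while your medium can hide other protectants. Repeat with cells switched one day beforehand to serum-free Neurobasal-A (phenol red-free, with 0.4% antioxidant-free B27), where rescue can emerge without preincubating the compound. Run DMEM alongside, adjusting peroxide separately for similar damage, and include 5 µM carnosic acid to check that you can detect medium-dependent rescue. Evidence beyond that compound is lacking, so fisetin may still fail, but find out before dropping it.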